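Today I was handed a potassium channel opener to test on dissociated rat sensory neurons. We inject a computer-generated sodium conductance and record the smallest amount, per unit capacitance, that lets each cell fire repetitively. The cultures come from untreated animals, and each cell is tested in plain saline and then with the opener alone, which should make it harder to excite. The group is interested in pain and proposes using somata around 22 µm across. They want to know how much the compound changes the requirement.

My first question is whether these cells have room to move. Small neurons start close to repetitive firing, which matters when inflammatory mediators are applied. The required conductance falls, there is little left to lose, and the shift is hard to detect. For that experiment I would choose somata above 30 µm.

Here, though, nothing in the bath should push the threshold down. The opener should raise it, so a low starting value costs me nothing. Small cells suit the pain question, and I will use them as proposed.

I will set each cell to −65 mV, find rheobase with two-second steps, and add conductance, rechecking rheobase, until that stimulus evokes more than three spikes. Then I will repeat the search in the opener, with the same temperature and channel kinetics. The result is each cell's increase in nS/pF, compared with the drift in vehicle. If a cell cannot be converted before the clamp becomes unstable, I will report its threshold as exceeding the highest value tested.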